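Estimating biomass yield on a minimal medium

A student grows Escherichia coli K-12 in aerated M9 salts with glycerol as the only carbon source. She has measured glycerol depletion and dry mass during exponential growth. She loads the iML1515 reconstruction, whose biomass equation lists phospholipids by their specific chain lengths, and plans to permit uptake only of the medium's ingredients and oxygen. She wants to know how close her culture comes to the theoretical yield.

A medium without lipids obliges a model to make its membranes from scratch. This causes trouble when biomass depends on placeholder acyl groups that are disconnected from fatty acid synthesis. The human model Recon3D 3.01 has that defect, and with its sinks closed it needs real acyl-CoAs pooled into its Rtotal forms before it can grow on such a medium.

The student's model uses phospholipids with specified chains, which its own pathways produce. There is no placeholder to connect, and ordinary flux balance analysis is appropriate.

She should first convert glycerol consumption to millimoles per gram of dry mass per hour and enter its negative as the lower bound of the glycerol exchange. She then closes the default glucose uptake, leaves oxygen, salts and trace metals available, and maximises biomass production. Dividing the predicted growth rate by the glycerol uptake rate gives the yield in grams per millimole. She can compare this directly with her measured yield, remembering that the prediction assumes optimal metabolism and the model's stated maintenance costs.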